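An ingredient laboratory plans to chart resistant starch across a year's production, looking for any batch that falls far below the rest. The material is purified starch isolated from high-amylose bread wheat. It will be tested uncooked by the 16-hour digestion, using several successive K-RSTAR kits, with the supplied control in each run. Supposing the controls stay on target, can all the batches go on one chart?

The assay reports whatever starch survives digestion. A difference between two results can thus be written as

observed difference = batch difference + general assay shift + flour-specific lot shift + noise.

The general shift covers such things as weak or badly prepared enzyme, and the kit control watches for it. The flour-specific term matters in uncooked wheat wholemeal, where a new pancreatic α-amylase lot can double the result while the control stays put.

These samples, however, are purified high-amylose bread wheat starch, which can hold steady through the very lot changes that move wholemeal. Whether the wholemeal effect comes from an inhibitor in flour or from starch being enclosed in flour particles, there is no flour in these tubes. That term drops out, and steady controls take care of the general shift, leaving

observed difference ≈ batch difference + noise.

Run replicates to estimate the noise, correct for moisture and record the lots as usual. Plot every run with a passing control on the same chart, and investigate any batch that falls well below the others.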